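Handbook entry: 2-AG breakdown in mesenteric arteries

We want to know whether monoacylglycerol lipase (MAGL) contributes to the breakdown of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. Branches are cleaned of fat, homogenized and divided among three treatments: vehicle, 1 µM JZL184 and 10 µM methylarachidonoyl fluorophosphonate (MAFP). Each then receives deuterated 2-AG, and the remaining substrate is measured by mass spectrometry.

The tissue is homogenized, so the readout does not depend on vascular tone. In intact arteries contracted with phenylephrine, JZL184 above 300 nM or MAFP above 30 nM may cause relaxation that mimics an enhanced 2-AG response. A homogenate has no contraction to lose, so keep the usual concentrations.

1. Preincubate equal amounts of protein with vehicle, 1 µM JZL184 or 10 µM MAFP. Match the solvent and timing, because both inhibitors bind covalently and their effect grows with time.
2. Add 1 µM deuterated 2-AG for 20 minutes. The label distinguishes added substrate from the tissue's own lipid.
3. Include a tube without tissue, which shows how much substrate is recovered when no enzyme is present.
4. Stop the reactions and measure labeled 2-AG plus 1-AG. Summing the isomers prevents spontaneous rearrangement from being counted as hydrolysis.
5. Compare each inhibitor with vehicle, where little substrate should remain. Protection by both supports a role for MAGL, whereas protection by MAFP alone could reflect the other hydrolases it blocks.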